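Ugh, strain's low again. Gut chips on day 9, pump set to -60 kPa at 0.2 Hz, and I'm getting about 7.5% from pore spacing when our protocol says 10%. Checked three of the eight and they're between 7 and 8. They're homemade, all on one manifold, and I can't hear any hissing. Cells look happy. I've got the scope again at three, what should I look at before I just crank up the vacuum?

My first bet is that the chips aren't seeing the full -60 kPa during each cycle, since all three are low by a similar amount. At three, measure one chip while cycling, then hold -60 kPa for 20 to 30 seconds and measure again. If you can borrow a vacuum gauge, tee it in at the chip end.

If the hold gets you to 10%, the vacuum is arriving too slowly, the chip is responding slowly or your images are missing the peak. Take a video and use the most and least stretched frames. If it's still low, look for a wet filter, condensate, kinks or long, narrow tubing, and check that the chips fully relax between cycles. If the lines are fine, mature epithelium may be damping the motion without changing the held stretch. This isn't seen in every setup, so check whether an unseeded spare on the same line springs back faster. If so, try a slower cycle.

If the hold stays low and so does the gauge, suspect a leak or a tired pump. Small leaks are silent. Clamp off the branches one at a time and watch for the pressure to recover, since one bad chip can pull down all eight, then reseat or trim that connection. Without a gauge, connect one chip straight to the pump. If its strain recovers, the fault is in the manifold or another branch.

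If the chips get a true -60 kPa and still give 7.5% on a hold, this batch is probably stiffer, from a thicker membrane or walls, or a longer cure. An unseeded spare from the same batch will confirm that. Before deciding, measure across ten or more pores at mid-channel, with the line vented for your baseline, because single spacings are noisy.

For stiff chips, turning it up is the right fix. Go in 5 kPa steps on one chip, watching for delamination. You may need around -80 kPa, and the response may flatten before then. If you can't get there, or these need to match earlier runs at this strain, finish at 7.5% and record it. The cells are happy, and that's still a reasonable gut strain.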